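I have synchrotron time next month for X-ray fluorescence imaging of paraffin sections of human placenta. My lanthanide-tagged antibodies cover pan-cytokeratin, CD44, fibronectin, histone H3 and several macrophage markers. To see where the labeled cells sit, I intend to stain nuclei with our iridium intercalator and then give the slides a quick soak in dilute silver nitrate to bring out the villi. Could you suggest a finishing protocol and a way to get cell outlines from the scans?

Keep the intercalator and skip the silver soak. The two signals are easy to distinguish, but the stains can precipitate together, even with five minutes in 10 µM silver nitrate. The resulting flakes appear in both maps, can resemble nuclei, and make the metals correlate across cells. Your villi might still look nicely outlined, and throwing away the silver map would leave the false iridium behind.

Finish the sections this way:

1. Wash off the antibodies with two changes of Tris-buffered saline (TBS).
2. Incubate with the intercalator for ten minutes.
3. Give one five-minute TBS wash.
4. Remove salts with a brief dip in doubly distilled water.
5. Let the sections dry overnight at room temperature.

After scanning, draw the villi from pan-cytokeratin, CD44 and fibronectin, confirming that together they cover trophoblast and stroma. For each map, call the 0.5th percentile low and the 99.5th high, and calculate (intensity − low)/(high − low). Set negative values to zero and cap the rest at one. Average the maps that stained well, and give your segmentation software this composite alongside the nuclear image.

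Check the result by overlaying the counterstain channels to look for shared flakes and calculating Pearson correlations between per-cell mean intensities. Iridium should track histone H3. Inspect the images behind any surprising correlation. For more anatomy, you can stain the scanned section with hematoxylin and eosin and align it, though eosin may be paler where scanning was intense.

The incompatibility is a bench observation whose mechanism and extent are unsettled, and neither dilution nor chloride removal is a proven remedy. If you must have silver, first stain spare sections with iridium only, silver only and both, rinsing with water before silver and starting near 10 µM. Proceed only if the combination shows no flakes and preserves the nuclear pattern.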